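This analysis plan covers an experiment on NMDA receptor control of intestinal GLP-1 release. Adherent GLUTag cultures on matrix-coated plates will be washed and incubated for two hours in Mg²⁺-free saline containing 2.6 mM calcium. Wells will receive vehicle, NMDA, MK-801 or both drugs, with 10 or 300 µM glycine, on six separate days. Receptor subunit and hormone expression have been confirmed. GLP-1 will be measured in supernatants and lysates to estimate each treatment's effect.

Percentage secretion reflects release only if the cells that supplied the supernatant remain to be lysed. That condition can fail with established primary crypts, which may detach rapidly without magnesium. Our cultures are GLUTag cells, which keep normal viability and basal secretion in its absence. We will therefore use the Mg²⁺-free saline as planned to relieve channel block, with no preliminary magnesium titration.

Supernatants will be centrifuged and wells inspected as usual. For each well, we will convert concentrations to amounts and calculate 100 × supernatant/(supernatant + lysate). Replicate wells will be averaged within each day.

Log-transformed percentages will be analysed with NMDA, MK-801, glycine and their interactions as factors, and day as a block. At each glycine concentration, we will compare NMDA with vehicle, MK-801 with vehicle, and the combination with NMDA alone. Tests will be two-sided because receptor blockade may increase release, and Holm's correction will cover the six comparisons.

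We will report fold changes with 95% confidence intervals, and our conclusions will concern GLP-1 secretion in this cell line.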